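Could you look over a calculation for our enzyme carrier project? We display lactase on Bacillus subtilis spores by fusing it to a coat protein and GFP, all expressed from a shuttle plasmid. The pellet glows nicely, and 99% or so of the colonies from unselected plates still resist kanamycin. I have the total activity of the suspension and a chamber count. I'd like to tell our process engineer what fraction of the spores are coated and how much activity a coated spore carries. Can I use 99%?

Please measure that fraction first. Kanamycin resistance tells you that the marker survived, while coating requires the fusion to be produced, assembled and retained. With plasmid expression, a bright pellet can conceal many dark spores, and you would underestimate the activity per coated spore.

Choose 300 spores in brightfield and score their GFP against untagged spores. With n as the number scored, calculate p = fluorescent spores / n and standard error sqrt(p(1 − p)/n). Repeat on independent batches, measuring resistance in each. Then divide total activity by p times the total spore count. This assumes that activity tracks fluorescence, so wash away free enzyme and treat the answer as an estimate.

If the engineer needs consistent coverage, integrate one copy at amyE under the coat gene's native promoter and ribosome binding site. I would expect less signal per labeled spore but something like 90% or more labeled. That guidance comes from exosporium proteins in a single species, so repeat both the count and the activity assay before switching.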